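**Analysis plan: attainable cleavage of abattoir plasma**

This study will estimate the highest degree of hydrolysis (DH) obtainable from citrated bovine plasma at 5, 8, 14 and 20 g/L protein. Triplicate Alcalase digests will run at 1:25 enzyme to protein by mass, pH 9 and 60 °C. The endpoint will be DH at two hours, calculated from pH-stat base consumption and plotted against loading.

The substrate is untreated citrated plasma, which even at 5 g/L yields about a third less DH than its dialysed counterpart. The lowest loading therefore cannot serve as the maximum. Before making any dilutions, we will dialyse the stock against distilled water through 14 kDa cellulose, renewing the water until conductivity is below 1 µS/cm. Protein will then be redetermined, and that value will govern loadings, enzyme doses and DH calculations. We expect almost 20% DH at every loading, and will estimate attainable cleavage from the dialysed series.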